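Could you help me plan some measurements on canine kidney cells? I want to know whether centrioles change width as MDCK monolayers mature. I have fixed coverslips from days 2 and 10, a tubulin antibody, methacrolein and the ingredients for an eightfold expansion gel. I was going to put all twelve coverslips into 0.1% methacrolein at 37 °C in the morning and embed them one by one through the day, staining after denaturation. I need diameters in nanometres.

Change the morning incubation first, because each coverslip should spend only 7–10 minutes in methacrolein. Beyond that, centrioles increasingly resist expansion even though the gel looks fine. One left for 20 minutes would give rings about 15% smaller, and one left for three hours would lose about a third. Your embedding order could therefore masquerade as maturation.

1. Work in pairs, with one coverslip of each age, and have PBS ready.
2. Anchor at your planned concentration and temperature for 8 minutes. Avoid cutting this to a brief dip, which also reduces ring size.
3. Aspirate straight away and give three 5-minute washes. Only then embed.
4. Denature for 1.5 hours at 85 °C in 200 mM SDS, 200 mM NaCl and 50 mM Tris at pH 6.8, then wash, expand, stain and re-expand.
5. Measure about 20 end-on centrioles at a matching height in cells whose native tubulin diameter is independently known. Expanded diameter over native diameter should equal your measured gel factor.

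The window has a thin evidence base, so pilot it on spare MDCK coverslips. If the factors differ, run 3, 7, 10 and 20 minutes and keep whichever brings them together.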